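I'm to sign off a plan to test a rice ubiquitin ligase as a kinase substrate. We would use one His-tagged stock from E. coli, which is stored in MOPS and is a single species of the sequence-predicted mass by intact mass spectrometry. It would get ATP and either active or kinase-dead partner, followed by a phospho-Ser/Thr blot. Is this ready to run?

I'd be adding a modification that the producing cell can also make, and a control that has already had the treatment hides its effect. Neuron-like cells given a dopamine receptor sprout without added stimulant, probably by answering their own dopamine. Ligases can likewise come from E. coli apparently already phosphorylated and active, which would call for comparing as-purified, phosphatase-treated and rephosphorylated protein.

But that requires phosphate on this stock. Each one would add about 80 Da, and the mass matches the bare sequence. The sites are free, so a phosphatase has nothing to remove.

I'll approve it as written: one hour at 30°C with 0.2 mM ATP and the kinase's preferred metal, then phospho-signal divided by tag signal, comparing the active and kinase-dead reactions.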